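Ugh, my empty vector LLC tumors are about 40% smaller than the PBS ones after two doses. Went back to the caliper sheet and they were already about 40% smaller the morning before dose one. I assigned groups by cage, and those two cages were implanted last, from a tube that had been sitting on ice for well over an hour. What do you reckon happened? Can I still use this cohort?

Most likely those last two cages got fewer viable cells, because the suspension lost viability, settled or clumped while it sat. A cage effect or a drift in injection technique is possible too, but you can't separate those from implant order here. The gap was 40% before dosing and is 40% now, so there's no sign that the vector has done anything.

You can still use the cohort as exploratory data. Plot each mouse's volume on a log scale, where parallel slopes would mean the same growth rate from a smaller start. Then compare growth rates or adjust for pretreatment volume, and report the imbalance. Treatment remains confounded with cage, so any efficacy claim needs a repeat. Don't reshuffle mice that have already been dosed. Other arms with matching baselines are more comparable, and the tumors are still useful for checking expression or working up staining.

Next time, split the cells into several tubes, mix before loading each syringe and inject within about 30 minutes, preparing a second batch if needed. Rotate between cages as you implant, and do a trypan blue count on the leftovers to see whether viability held. Implant about 20% extra mice if your protocol allows, then randomize by volume at 50 to 100 mm³, with treatments mixed within each cage.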